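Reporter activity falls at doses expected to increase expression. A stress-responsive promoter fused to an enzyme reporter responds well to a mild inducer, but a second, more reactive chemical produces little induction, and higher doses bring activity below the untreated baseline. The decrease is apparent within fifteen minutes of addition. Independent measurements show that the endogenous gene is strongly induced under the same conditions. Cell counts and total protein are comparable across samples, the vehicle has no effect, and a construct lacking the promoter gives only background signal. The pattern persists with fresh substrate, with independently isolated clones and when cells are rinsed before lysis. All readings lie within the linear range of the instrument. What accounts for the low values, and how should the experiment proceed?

The reactive chemical is most likely inactivating the reporter enzyme inside the cells. The endogenous gene shows that the pathway is induced, and a fall below baseline within fifteen minutes is too fast for reduced synthesis of most reporters. Electrophiles and oxidants can modify essential residues such as cysteines, and that damage survives rinsing. Cell counts, total protein, vehicle and promoterless controls cannot reveal it. Accelerated reporter degradation or a translation block is less likely, unless the reporter is very short-lived. Cofactor depletion matters mainly if the assay relies on the cells' own supply.

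Three checks should settle it. Include the mild inducer, since its response may be understated too.

- Add the chemical across the same dose range to purified enzyme or lysate from untreated cells expressing the reporter, and assay at 0, 15 and 30 minutes against vehicle. Omit DTT and other thiols during exposure, since they could scavenge it. Loss of activity that persists after desalting indicates lasting damage. A negative result leaves open damage by a cellular metabolite.
- Treat cells expressing the same enzyme from a constitutive promoter. An equally rapid fall, with reporter mRNA holding steady, shows that the effect is independent of the stress promoter.
- Measure reporter mRNA, protein and activity in the same samples. Preserved protein with low activity means inactivation. Induced mRNA with little protein suggests degradation, aggregation or blocked translation, so check the insoluble fraction too.

Mixing treated and untreated lysates is a useful extra control, since less than additive activity reveals inhibitor carried into the assay.

For the experiment itself, compare both inducers by RT-qPCR of the reporter transcript alongside the endogenous gene, using reference genes that remain stable under treatment. Trust enzyme activity only at doses that spare it in both lysate and the constitutive control. If a plate assay is essential, try lower doses or a short exposure followed by washout and a few hours of recovery, or switch to a different reporter, such as a fluorescent protein, after checking that it tolerates the chemical. Avoid simply normalizing to a second enzyme, which may be inactivated at a different rate, or correcting by the loss in lysate, since exposure inside cells differs. The existing low readings should not be reported as repression or weak induction.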